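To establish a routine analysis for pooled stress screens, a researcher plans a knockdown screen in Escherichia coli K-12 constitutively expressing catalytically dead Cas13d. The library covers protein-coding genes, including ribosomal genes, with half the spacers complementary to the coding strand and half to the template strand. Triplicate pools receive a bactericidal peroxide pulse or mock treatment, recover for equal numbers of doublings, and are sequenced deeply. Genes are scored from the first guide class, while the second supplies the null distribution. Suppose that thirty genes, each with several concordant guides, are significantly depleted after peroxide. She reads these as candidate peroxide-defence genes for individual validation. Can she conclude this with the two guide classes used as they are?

The strand rules familiar from bacterial CRISPR interference come from dCas9, which binds DNA, so I need to recheck them for dCas13d, which binds RNA. The mRNA has the sequence of the coding strand. A spacer complementary to the coding strand therefore pairs with the mRNA and can block translation. A spacer complementary to the template strand has the same sequence as the message and cannot pair with it. Her scoring class is the active one, and the other has no DNA-binding route to repression.

Some null guides could bind antisense transcripts. To distort a genome-wide null, though, many would need to change fitness specifically under peroxide. A few would mainly widen its tails and make the test more conservative.

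Next I wonder about ribosomal genes, because their knockdown slows growth while inert guides do not. If treated pools grew through more generations, ordinary growth defects would look like peroxide sensitivity. But both arms recover for equal numbers of doublings, so that cost should largely cancel against mock. A knockdown that particularly impairs recovery from damage would remain, and that is a legitimate candidate.

Killing also creates a bottleneck, which deep sequencing cannot undo. The null guides pass through the same bottleneck in the same pools, so they register that sampling noise. Rare guides will be noisier, but chance loss is independent between guides and between pools, making it a poor explanation for significant, concordant depletion in a triplicate screen.

Blocking translation can lower the expression of neighbours in an operon, through polarity or transcript decay. Concordant guides would share that effect, so a hit might reflect an adjacent gene. That would undermine a claim that all thirty are proven defence genes, but she is only nominating them for individual validation, where that attribution gets settled.

I find no reason to change either guide class. She can treat the thirty as candidate peroxide-defence genes and proceed to validation.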